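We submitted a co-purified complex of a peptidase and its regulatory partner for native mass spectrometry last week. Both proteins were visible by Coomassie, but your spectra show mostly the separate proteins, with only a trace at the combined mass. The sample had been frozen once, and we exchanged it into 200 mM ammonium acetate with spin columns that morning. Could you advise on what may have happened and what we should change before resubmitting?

Most likely the complex dissociated during buffer exchange or dilution, as ammonium acetate can weaken interactions that hold in the purification buffer. The trace at the combined mass is encouraging, although Coomassie staining only shows that both proteins are present. We suggest the following, in order.

1. Run analytical size exclusion on retained sample in both the original buffer and ammonium acetate, at similar concentrations. Separation only in acetate implicates the exchange. Separation in both points to weak binding or freezing damage, which a fresh sample will distinguish.

2. Send unfrozen peak fractions on ice, ideally 50 µl at 20 µM or more, with the buffer composition and expected masses. We can exchange them immediately before spraying and compare 50, 100 and 200 mM ammonium acetate, checking the pH.

3. Tell us about any required metal or cofactor, since the exchange may have removed it. Please also include some spare partner for a titration, as a micromolar interaction can look largely dissociated at spraying concentrations.

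4. We will try gentler source and collision voltages, because the complex may have broken up in the instrument. Unusually highly charged free subunits would support that.

If it still won't survive, SEC-MALS in your own buffer, or mild crosslinking followed by mass photometry, should establish the stoichiometry.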